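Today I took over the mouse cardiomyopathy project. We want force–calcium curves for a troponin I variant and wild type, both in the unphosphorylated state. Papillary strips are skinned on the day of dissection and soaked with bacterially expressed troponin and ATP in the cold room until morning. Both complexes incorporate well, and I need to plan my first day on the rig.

Bacterial protein starts without phosphate, but kinases left in fresh strips probably add some overnight. I should therefore dephosphorylate last. I will rinse out ATP with rigor buffer, switch to EGTA-free rigor buffer containing 1 mM MnCl₂, and give both groups lambda phosphatase at 3,000 units/mL for one hour at room temperature. Curves come straight after three ten-minute relaxing washes. This also strips other myofilament proteins. The evidence is limited and comes from rat, so I will blot spare strips with Phos-tag before and after treatment, looking for under 0.1 mol Pi/mol.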